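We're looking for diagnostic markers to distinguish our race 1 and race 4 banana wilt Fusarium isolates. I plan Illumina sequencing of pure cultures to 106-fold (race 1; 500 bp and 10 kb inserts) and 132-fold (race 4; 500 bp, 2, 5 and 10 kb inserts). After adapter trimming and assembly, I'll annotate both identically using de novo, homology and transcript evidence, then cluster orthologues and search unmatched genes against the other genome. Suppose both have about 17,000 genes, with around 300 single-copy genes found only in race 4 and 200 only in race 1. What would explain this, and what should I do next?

A false marker could arise if a gene were sequenced but never assembled, since identical annotation and reciprocal searches would both miss it. The race 1 isolate, with fewer libraries, is more exposed. However, roughly 100-fold short-insert coverage should recover nearly all unique sequence in a haploid Fusarium genome. Additional long-insert libraries mainly improve scaffolding, and omitted DNA is mostly repetitive. A few genes among repeats could be lost, but hundreds are unlikely, especially with similar gene totals and 200 differences in the opposite direction.

A marker could also be real yet specific only to the isolate or its lineage. This matters for wider use because race 1 spans several lineages, and tropical and subtropical race 4 differ.

The likeliest explanation is genuine variation in accessory gene content. Differences of 1 to 2% are unremarkable in Fusarium oxysporum, which gains and loses accessory regions readily. The next step is to shortlist candidates with no coverage in the other isolate's raw reads, then confirm them by PCR alongside a shared-gene control. Those that pass will distinguish these isolates, and should be screened against diverse isolates of both races and nonpathogenic F. oxysporum before being called race diagnostics.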